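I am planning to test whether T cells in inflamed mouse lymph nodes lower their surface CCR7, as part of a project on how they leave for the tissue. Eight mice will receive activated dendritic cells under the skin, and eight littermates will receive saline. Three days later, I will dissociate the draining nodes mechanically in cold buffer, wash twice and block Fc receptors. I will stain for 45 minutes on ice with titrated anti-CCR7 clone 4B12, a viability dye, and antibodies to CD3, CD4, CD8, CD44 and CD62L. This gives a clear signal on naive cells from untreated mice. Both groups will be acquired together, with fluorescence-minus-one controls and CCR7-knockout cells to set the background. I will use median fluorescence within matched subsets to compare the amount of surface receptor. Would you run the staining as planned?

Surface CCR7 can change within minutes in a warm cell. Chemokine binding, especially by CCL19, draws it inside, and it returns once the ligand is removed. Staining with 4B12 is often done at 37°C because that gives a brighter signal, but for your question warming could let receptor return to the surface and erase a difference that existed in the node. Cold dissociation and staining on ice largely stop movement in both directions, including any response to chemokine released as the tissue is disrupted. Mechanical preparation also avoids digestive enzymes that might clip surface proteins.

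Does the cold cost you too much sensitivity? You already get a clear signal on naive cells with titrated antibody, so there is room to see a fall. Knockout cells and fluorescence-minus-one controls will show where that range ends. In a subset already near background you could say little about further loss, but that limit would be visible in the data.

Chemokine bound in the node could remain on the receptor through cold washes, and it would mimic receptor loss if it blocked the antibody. Would occupancy be equal in your two groups? There is no reason to assume so, since activated dendritic cells make CCL19 and inflammation changes the node's own supply. Knockout cells define background, and untreated cells show that the antibody works, but neither distinguishes a hidden receptor from an absent one. Whether this clone is affected can only be learned by trying it. A little experimental evidence suggests that CCL19 masks CCR7 from 4B12 and other results do not, so your experiment should carry its own test.

I would add paired acid-washed and mock-washed aliquots from every mouse before staining. A customary starting condition is about 30 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl, followed immediately by excess cold buffered medium and two washes. Confirm beforehand that this preserves viability, your subset markers and CCR7 signal on untreated cells, while reversing any dimming from CCL19 loaded on ice. Then stain both aliquots as planned and compare medians within matched subsets. Report lower surface CCR7 only if the difference persists after stripping, and describe any signal that the acid restores as consistent with bound chemokine.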